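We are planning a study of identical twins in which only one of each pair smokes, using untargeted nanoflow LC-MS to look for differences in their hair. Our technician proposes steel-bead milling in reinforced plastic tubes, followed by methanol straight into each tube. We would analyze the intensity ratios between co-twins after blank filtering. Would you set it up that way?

I would change one thing. Methanol used in the milling tube picks up extra contamination, whatever your flow rate, and the higher blanks can make you filter out real metabolites before the twins are ever compared. Once the hair is milled, tip the dry powder into a clean, tared tube, leaving the beads and residue behind. Weigh it, and add the methanol afterward. Put your blanks through the milling and a mock transfer too. Then divide each intensity by that sample's transferred mass and form the co-twin ratios from the results.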